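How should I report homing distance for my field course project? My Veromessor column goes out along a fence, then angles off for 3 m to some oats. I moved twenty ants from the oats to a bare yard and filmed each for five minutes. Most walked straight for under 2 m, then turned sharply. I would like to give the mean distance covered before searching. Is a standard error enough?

First check that those turns begin search. Your ants may be switching to the fence leg, which can happen without pheromone or familiar views. Falling short of 3 m doesn't exclude this, as switches can come around halfway.

Measure each ant's heading from her turn to the next. Calculate Z = nr², where n counts ants and r is the length of their averaged unit heading vectors. Above roughly 3, headings are clustered. If the mean's 95% confidence interval includes the fence's homeward bearing, that supports retracing, so test the following segment too. Evidence covers few colonies, so let your headings decide.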